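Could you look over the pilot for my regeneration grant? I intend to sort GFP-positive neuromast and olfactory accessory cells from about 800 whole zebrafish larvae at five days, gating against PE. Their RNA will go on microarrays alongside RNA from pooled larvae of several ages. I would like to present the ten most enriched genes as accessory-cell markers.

Your ten could be largely pancreatic enzymes, with real markers near rank 100 or below. Pancreatic cells might pass the gate, or routine carry-over might look enriched against a pool containing younger fish. Either is plausible.

Before the arrays, compare elastase 2 by qPCR in sorted cells, whole five-day larvae and your pool. If only the pool makes it look enriched, use the five-day reference. If both do, try stricter gating or removing the viscera, then remeasure. Sample at least 150 ranks deep, and present only genes that whole-mount in situ hybridization places in accessory cells.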